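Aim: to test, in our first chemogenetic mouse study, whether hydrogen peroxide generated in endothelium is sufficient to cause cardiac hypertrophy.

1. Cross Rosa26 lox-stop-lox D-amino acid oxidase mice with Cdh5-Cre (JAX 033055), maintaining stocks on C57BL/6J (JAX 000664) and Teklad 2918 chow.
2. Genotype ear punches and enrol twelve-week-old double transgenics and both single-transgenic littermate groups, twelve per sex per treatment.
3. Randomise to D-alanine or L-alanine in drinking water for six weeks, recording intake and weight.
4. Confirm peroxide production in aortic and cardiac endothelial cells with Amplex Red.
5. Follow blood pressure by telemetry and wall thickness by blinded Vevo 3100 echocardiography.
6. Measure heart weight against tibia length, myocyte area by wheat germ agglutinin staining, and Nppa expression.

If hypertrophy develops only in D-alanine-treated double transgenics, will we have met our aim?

That result would tie hypertrophy to oxidase activity, so the remaining question is where the enzyme is working. D-alanine in drinking water reaches the whole body, and peroxide will arise in any cell whose ancestor removed the stop cassette. Constitutive Cdh5-Cre is active in the embryonic endothelium that gives rise to blood stem cells. Because recombination is permanent and Rosa26 is broadly expressed, many adult leukocytes, including cardiac macrophages, are likely to carry the oxidase too.

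Oxidant production in those cells could promote inflammation, hypertension and cardiac growth, giving exactly your predicted pattern. Neither L-alanine nor single-transgenic littermates would separate the sources. Amplex Red on endothelial cells would show that they make peroxide without showing that other cells do not. Any unexpected recombination in sensory or autonomic neurons supplying the heart would create the same ambiguity.

Other concerns carry less weight. Native oxidase in the kidney also consumes D-alanine, but your treated single transgenics cover that. The reaction yields pyruvate and ammonia as well, though these should be small additions to normal metabolic turnover. The Nnt defect in C57BL/6J may weaken peroxide clearance, but it is shared across groups and mainly limits generalisation. A rise in blood pressure would not defeat sufficiency, since it could be the route by which endothelial peroxide acts, and telemetry will reveal it.

As planned, you would risk crediting endothelium with an effect arising elsewhere. I am confident that blood cell recombination is likely, though much less sure that it would drive hypertrophy. I would make two changes. First, use Cdh5-CreERT2 induced in adulthood, giving tamoxifen to every group and allowing several weeks of washout before alanine. Second, verify before the main experiment that oxidase expression is confined to endothelium, examining blood, marrow, cardiac macrophages, myocytes and the ganglia supplying the heart. If it is, and hypertrophy still appears only in D-alanine-treated double transgenics, you will have reasonably met your aim.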